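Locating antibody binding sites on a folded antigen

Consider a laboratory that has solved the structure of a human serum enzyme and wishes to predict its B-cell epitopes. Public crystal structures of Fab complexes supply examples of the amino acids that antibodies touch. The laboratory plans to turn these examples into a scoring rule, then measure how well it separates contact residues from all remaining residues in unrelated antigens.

Define the background as every non-epitope residue, including the core. For each amino acid a, calculate L(a) = log[p_epitope(a)/p_background(a)] from training counts with pseudocounts. Score a position by summing (1 − 0.8d/k)L over residues at Cα distances d within k, starting near k = 22 Å.

Much of this score's power comes from recognising regions whose composition resembles a surface. Restricting the background to accessible residues appears more rigorous, but leaves a far weaker contrast and can cost several hundredths of all-residue AUC. Modelling exposure separately does not recover the whole loss.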